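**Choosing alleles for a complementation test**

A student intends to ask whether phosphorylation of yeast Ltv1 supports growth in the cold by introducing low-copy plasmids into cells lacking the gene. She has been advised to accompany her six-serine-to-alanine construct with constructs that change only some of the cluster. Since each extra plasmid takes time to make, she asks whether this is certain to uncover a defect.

In yeast Ltv1 it works, provided the right subset is included. S336A/S339A/S342A impairs growth, release from pre-40S particles and rRNA processing, while replacing all six serines leaves them normal. The full mutant alone therefore cannot show that phosphorylation is dispensable. An arbitrary subset carries no guarantee, because combinations differ in their effects. She should construct that triple and two other subsets together with the full mutant, plate them beside wild type and empty vector, and judge the cluster from all six strains after 3 days at 23 °C.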